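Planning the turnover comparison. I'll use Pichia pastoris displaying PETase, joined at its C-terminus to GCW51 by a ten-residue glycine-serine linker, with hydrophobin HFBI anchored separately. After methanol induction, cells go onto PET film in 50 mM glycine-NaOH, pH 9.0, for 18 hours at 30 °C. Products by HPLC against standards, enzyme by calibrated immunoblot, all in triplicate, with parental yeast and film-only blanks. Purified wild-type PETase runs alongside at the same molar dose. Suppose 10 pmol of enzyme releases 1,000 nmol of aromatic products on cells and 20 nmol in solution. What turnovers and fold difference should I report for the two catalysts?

Report 100,000 mol of aromatic products per mol of enzyme for displayed PETase and 2,000 for soluble PETase, a 50-fold difference. Over 18 hours (64,800 seconds), these average about 1.5 and 0.031 per second, which are apparent rates under these conditions rather than kcat values.

Could the linker distort the enzyme and spoil the comparison? A flexible ten-residue tether at the C-terminus, away from the active-site cleft, is unlikely to do so, and distortion would be expected to lower the displayed activity. Both turnovers also rest on measured product and enzyme, without assuming identical structures. The 50-fold advantage stands for the complete PETase–HFBI cell catalyst over the purified enzyme.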